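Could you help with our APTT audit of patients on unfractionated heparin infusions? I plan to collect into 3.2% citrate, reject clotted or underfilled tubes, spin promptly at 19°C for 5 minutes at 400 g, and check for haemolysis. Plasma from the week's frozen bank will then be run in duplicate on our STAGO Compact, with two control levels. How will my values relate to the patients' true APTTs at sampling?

The step that matters is the spin. Five minutes at 400 g gives platelet-rich plasma, whereas plasma for freezing should contain fewer than 10 × 10⁹ platelets/L. Freezing and thawing will rupture those platelets, releasing platelet factor 4, which neutralises heparin, and exposing procoagulant phospholipid. At these platelet counts, much of a therapeutic heparin effect can disappear. Some factor VIII loss in storage pushes the other way, but is unlikely to compensate.

Your checks won't reveal this, because duplicates share the error and commercial controls bypass your preparation. Nor will a correction factor help, since the loss varies with each patient's platelet count and heparin level.

Instead, spin within an hour at 1,500 to 2,500 g for 15 minutes and test within four hours. If you must freeze, transfer the plasma, spin it again and verify the platelet count first.

As planned, your APTTs will be falsely short, often substantially, so adequately anticoagulated patients may look subtherapeutic and over-anticoagulated patients may look in range.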